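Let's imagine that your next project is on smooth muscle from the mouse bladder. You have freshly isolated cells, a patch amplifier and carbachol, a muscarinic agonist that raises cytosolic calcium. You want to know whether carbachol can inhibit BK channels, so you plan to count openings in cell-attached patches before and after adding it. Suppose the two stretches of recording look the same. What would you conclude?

You could conclude that there was no detectable net response. To say that carbachol cannot inhibit the channel would take more.

Consider rat renal arteriolar smooth muscle. There, angiotensin II raises calcium and leaves BK activity flat, even if you depolarize the patch in high potassium. But hold calcium high with the ionophore ionomycin, and the same dose takes away about 90% of the activity. Why? Probably because a resting channel has hardly any openings to lose, and the agonist's calcium signal is pushing it toward opening at the same time.

That is known for angiotensin II in those kidney cells. For carbachol in bladder, it gives you something to try, and here is how.

Begin with calcium imaging. Apply ionomycin, then carbachol, and see whether calcium climbs any further. In the kidney cells angiotensin II adds no further rise, and you need to check whether your system behaves likewise.

Next, borrow the recording conditions: room temperature, physiological saline with 1.8 mM calcium, about 145 mM KCl in the pipette, and a pipette potential of 0 mV. Record baseline NPo, meaning the number of channels times their open probability. Add 1 µM ionomycin to the bath and record the raised activity. Now add your carbachol, keeping the ionomycin there. In other cells, add vehicle at that same moment, so that you can tell inhibition from a patch that is merely fading.

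Divide NPo in carbachol plus ionomycin by NPo in ionomycin alone, and subtract the answer from one. That is your fractional inhibition, which you compare with the vehicle value.

Be precise about what you call it. Calcium held above an agonist's own peak might create or strengthen an inhibition, so any fall you find is inhibition at high calcium. When that flat trace appears, then, book the imaging rig and try the plateau before you write your conclusion.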